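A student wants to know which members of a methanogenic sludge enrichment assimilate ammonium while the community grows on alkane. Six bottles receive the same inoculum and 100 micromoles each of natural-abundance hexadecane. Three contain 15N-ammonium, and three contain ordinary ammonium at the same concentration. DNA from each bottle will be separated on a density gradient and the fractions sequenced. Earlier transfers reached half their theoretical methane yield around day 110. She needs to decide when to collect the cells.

The hexadecane is unlabelled in all six bottles, and the heavy isotope enters only as ammonium. The schedule follows from that fact and from how the signal forms.

DNA becomes denser as cells build it from labelled nutrients. New DNA depends on growth, and growth here depends on alkane consumption. Each mole of hexadecane can yield 12.25 moles of methane, so progress is measured as:

Conversion = (bottle methane − substrate-free methane) / (12.25 × hexadecane added), with all amounts in moles.

Community composition also changes with conversion, so a fair comparison needs both treatments at the same value. Equal age delivers this whenever they follow the same methane curve.

That condition can fail when one treatment is fed a uniformly 13C-labelled long-chain alkane. Such cultures may fall many weeks behind, which calls for later, more widely spaced labelled harvests. Here both treatments eat the very substrate on which the 110 days was established. There is no labelled alkane to cause that delay, and staggering would sacrifice replication for no expected benefit. The student should use one harvest date.

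1. Set up substrate-free bottles alongside the six cultures to measure background methane.

2. Calculate the target. The theoretical yield is 1,225 micromoles, so half conversion is about 610 micromoles above background.

3. Harvest all six together around day 110, measuring methane first as the routine check of growth stage.

4. Extract and fractionate the DNA identically, keeping three replicates per treatment, and measure each fraction's density.

5. Compare each taxon's position in the labelled and control gradients. Nitrogen gives a smaller density shift than carbon, which makes the replicates especially useful.

A consistent shift towards higher density shows that a taxon incorporated nitrogen from the ammonium, either directly or after recycling by its neighbours.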